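A seasonal change in plankton feeding, inferred from RNA, might seem proven once it survives resampling of the reads. Yet changing the database that assigns reads to species can erase it, probably because each reference misses different genes. A test of stability covers only the steps that it allows to vary.

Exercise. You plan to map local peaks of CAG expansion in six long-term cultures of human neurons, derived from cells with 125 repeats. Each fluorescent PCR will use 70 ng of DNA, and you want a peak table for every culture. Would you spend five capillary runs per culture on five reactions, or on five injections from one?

Solution. Five injections all depend on one amplification, much as resampled reads depend on one database. They could make a copying accident look like a secure subpopulation. The resemblance is only logical, and here a fresh reaction with unchanged reagents supplies the missing test.

In mouse brain DNA, on limited evidence, about 10,000 genomes per PCR still give expanded peaks of varying position and height, possibly because most templates go uncopied. Suspect this in your neurons too, and choose five reactions. Check it by comparing about eight PCRs from a couple of cultures with reinjections of one product, where extra scatter would implicate amplification. Then match peaks across each culture's area-normalised traces, giving the standard deviations of position and height and how many of the five reactions support each peak.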